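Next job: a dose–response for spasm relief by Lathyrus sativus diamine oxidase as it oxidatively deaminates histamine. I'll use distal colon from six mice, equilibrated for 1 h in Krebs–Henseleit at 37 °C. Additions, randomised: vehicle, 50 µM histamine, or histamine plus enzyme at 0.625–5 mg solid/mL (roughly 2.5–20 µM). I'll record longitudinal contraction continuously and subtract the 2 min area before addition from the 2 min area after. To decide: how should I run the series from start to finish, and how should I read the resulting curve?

Run a twofold series of 0.625, 1.25, 2.5 and 5 mg solid/mL against 50 µM histamine, and read the curve as the preparation's net relief of histamine-evoked contraction. Expect the response to fall with dose and possibly level off near the vehicle value.

Mount the segments at the same resting tension, gas continuously and wash regularly during equilibration. Make up the enzyme fresh in Krebs, note its activity per mg, and match addition volumes, temperature and pH. Record the 2 min baseline, add histamine and enzyme together without premixing, and record the next 2 min. Wash until baseline returns before the next randomised addition. Finish with histamine alone to confirm that the tissue still responds.

Subtract the vehicle score and express each result as a percentage of that mouse's histamine response. Average any replicate segments so that n = 6, and plot against log dose with mouse as a repeated factor. Report an IC50 in mg solid/mL only if the doses bracket 50% inhibition. Negative scores mean that activity fell below its earlier baseline.

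Timing needs to be consistent because the enzyme starts consuming histamine on contact. More enzyme clears it sooner, so the area can shrink even when the initial peak survives, and the potency applies to this 2 min window.

The reaction also makes hydrogen peroxide, which could in principle contract the muscle and hide some relief. However, one histamine yields one peroxide, so the ceiling is about 50 µM however much enzyme is added. It forms only as histamine disappears, and tissue catalase and peroxidases remove it as it enters. Marked direct effects on smooth muscle generally take roughly hundreds of micromolar or more. Such a small, brief exposure is unlikely to distort the curve, so the series can go ahead as planned.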